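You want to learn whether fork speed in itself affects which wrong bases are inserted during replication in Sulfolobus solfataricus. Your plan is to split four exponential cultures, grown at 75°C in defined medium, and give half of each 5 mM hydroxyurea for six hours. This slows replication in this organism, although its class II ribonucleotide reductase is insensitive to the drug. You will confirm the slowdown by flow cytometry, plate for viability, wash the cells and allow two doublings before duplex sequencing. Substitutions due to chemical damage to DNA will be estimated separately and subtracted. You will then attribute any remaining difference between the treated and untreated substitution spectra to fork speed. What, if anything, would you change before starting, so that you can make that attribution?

Which wrong base a polymerase inserts depends partly on the relative concentrations of the four nucleotides competing for its active site. Their absolute concentrations also affect whether a mismatch is extended before proofreading removes it. Your attribution therefore needs those pools to stay similar, and a drug-insensitive reductase seems at first to promise that.

But a pool depends on consumption as well as supply. A cell of about one femtoliter with, say, 100 micromolar total deoxynucleoside triphosphate contains some 60,000 of these molecules. Six forks copying both strands at roughly 100 bases per second consume about 1,200 each second. The pool therefore turns over in about a minute. Halve fork speed while production continues, and it could double within a few minutes, whereas your treatment lasts 360.

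Feedback on the reductase and nucleotide breakdown should limit that rise. However, feedback responds to changed concentrations, and it need not restore all four to their original proportions. Nearly all the treated replication could thus occur with a different nucleotide mixture, changing the errors without any direct effect of speed.

Your existing controls would miss this. Flow cytometry follows DNA content, and plating reveals killing. Subtracting chemical damage leaves these errors in place, because they involve undamaged nucleotides. The two recovery doublings add background but usefully convert mismatches into mutations on both strands, which duplex sequencing requires. Splitting four cultures reasonably handles differences in their inherited mutations. I would keep all those features.

Before paying for sequencing, I would run the same paired treatment and measure all four deoxynucleoside triphosphates by mass spectrometry, early, midway, at six hours and during recovery, normalizing to cell volume. Proceed with this design only if both amounts and ratios stay close to the controls. If they shift, it cannot separate speed from nucleotide supply. If they hold, describe a spectrum difference as consistent with a speed effect, since hydroxyurea might also alter the replication proteins themselves. A pool shift is my expectation, though results on this are mixed across laboratories, and I cannot predict its size, but I am very sure that an insensitive reductase alone does not justify the attribution.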